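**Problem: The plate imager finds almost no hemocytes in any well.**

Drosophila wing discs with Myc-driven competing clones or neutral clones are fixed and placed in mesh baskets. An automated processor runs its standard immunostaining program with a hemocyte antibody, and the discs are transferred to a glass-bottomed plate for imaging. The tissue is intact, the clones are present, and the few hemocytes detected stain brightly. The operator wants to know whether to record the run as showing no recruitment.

**Likely cause:** The processor may have washed off the cells. Hemocytes sit on the outside of the disc, so each agitated step selects which ones remain. Gentle washing removes the loose cells found on any disc, while recruited cells appear to hold on longer. A forceful program removes both.

Deleting all washes is a poor remedy, since the loose cells then give high, scattered control counts. You need an intermediate setting at which controls lose more cells than competing discs. That unequal loss is what the assay detects.

**Procedure:**

1. List every wash and agitated incubation between fixation and mounting, including blocking and antibody steps.
2. Prepare controls and a known recruiting genotype with a genetic hemocyte reporter, preferably nuclear.
3. Fix for 30 minutes in 4% paraformaldehyde at room temperature.
4. Give 10-minute washes in PBS with 0.1% Tween-20 under gentle rotation. Do not rely on still soaking.
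5. Mount both groups after each of zero to five washes, and after the full automated program.
6. Plot hemocytes per disc against wash number. Select a point with low, consistent controls and clear retention on recruiting discs. Expect about three or four washes.
7. If the full program leaves even the positive control bare, reduce its agitation and retest against the reporter, or use the reporter alone. Force may matter as much as wash number.
8. Measure hemocyte nuclear area on unwashed discs. A population with larger nuclei on competing discs suggests flattening and provides a check independent of detachment.
9. Hold the settings constant for new experimental samples. Report wash-resistant hemocytes per disc with wash number, duration and agitation.

**Limits:** Findings differ among laboratories, so accept a negative only after your own positive control survives processing. Tighter adhesion is inferred, and these counts do not give total contacts in the living larva.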